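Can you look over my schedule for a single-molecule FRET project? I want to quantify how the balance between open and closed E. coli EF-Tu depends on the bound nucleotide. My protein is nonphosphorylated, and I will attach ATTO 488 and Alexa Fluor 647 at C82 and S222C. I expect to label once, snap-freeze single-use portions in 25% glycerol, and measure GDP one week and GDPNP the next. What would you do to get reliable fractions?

I would move the labeling next to the measurements and run both nucleotides on protein that has never been frozen. Single-use portions sound safe, but one freeze and thaw can be enough to introduce a population at about 0.9 to 1 in efficiency, glycerol notwithstanding. It comes and goes unpredictably, and the evidence so far is just bench experience. If you counted it as closed protein, a difference between tubes could pass for a nucleotide effect.

Begin with GDP, which keeps your protein predominantly open. Check that repeat histograms show no distinct population above about 0.9, and save them as your standard. Then measure GDPNP, which should shift the balance toward closed.

Give both samples two hours at 37°C, with 0.5 to 1 μM protein and 10 mM nucleotide, before diluting to 50 to 100 pM in 1 mM nucleotide.

You can freeze the leftovers, but test every portion with GDP when you thaw it. Go ahead with those that reproduce your standard, and replace any showing extra high FRET with freshly labeled protein.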